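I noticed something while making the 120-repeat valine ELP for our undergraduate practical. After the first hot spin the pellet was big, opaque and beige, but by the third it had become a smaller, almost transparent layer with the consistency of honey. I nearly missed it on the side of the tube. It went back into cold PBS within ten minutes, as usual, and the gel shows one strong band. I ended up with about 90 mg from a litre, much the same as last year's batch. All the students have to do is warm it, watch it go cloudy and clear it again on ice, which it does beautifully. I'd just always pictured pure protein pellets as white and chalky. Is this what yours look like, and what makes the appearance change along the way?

Yes, that is just what a clean ELP pellet should look like. Above its transition temperature, ELP separates into a dense liquid called a coacervate, which still holds a lot of water, hence the honey. The chalky pellets you pictured are usually denatured or precipitated protein, made of small solid particles that scatter light.

The appearance changes as the contaminants leave:

1. The first hot pellet carries membrane fragments, aggregated host proteins and other debris, which make it bulky, beige and opaque.

2. Each cold spin removes material that cannot redissolve, while each hot spin leaves soluble contaminants behind, so the pellet shrinks.

3. By the third round, the ELP droplets merge into one nearly uniform layer with little left to scatter light. The same droplets, while still suspended, make the cloudiness your students will see.

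With quick redissolving, one strong band and 90 mg per litre in line with last year, there is nothing to change. To make the pellet easier to find next time, mark the outward side of the tube before spinning, pour off the supernatant while it is still warm, and rinse that whole wall with cold PBS. Freeze this batch in aliquots, thaw them on ice, and it is ready for the practical.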